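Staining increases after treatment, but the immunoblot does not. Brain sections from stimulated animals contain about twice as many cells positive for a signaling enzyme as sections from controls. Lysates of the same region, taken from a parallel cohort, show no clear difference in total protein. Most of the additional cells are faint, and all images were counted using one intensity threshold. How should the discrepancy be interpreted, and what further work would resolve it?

The likeliest explanation is a modest increase in staining that has pushed many cells just over the threshold. Twice as many positive cells need not mean twice as much protein, and faint cells add little to a lysate dominated by bright cells and neuropil. A blot can easily miss a 10 to 20% change, so the results may be compatible.

Reanalyze the existing images first. Outline cells using an independent marker such as NeuN or DAPI, subtract local background, and compare intensity distributions across several thresholds, with the animal as the replicate. A small overall shift suggests threshold crossing, while a distinct new population suggests induction in a subset. If background also rises, suspect fixation or staining differences, and restain both groups together, blinded.

Stimulation could also move the enzyme into somata or expose its epitope without changing its abundance, particularly if tissue was collected within minutes. Compare soma and neuropil signals, and try a second, preferably knockout-validated, antibody against another epitope. If the enzyme is neuronal nitric oxide synthase in hippocampus, routine 4% paraformaldehyde can hide it in cells that express it, so also compare both groups after brief fixation in 1%. If control counts catch up, that favors a change in detectability.

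Then repeat the blot on tightly dissected punches from the same time point, using a dilution series to confirm linearity and total protein normalization. If it remains flat, in situ hybridization can test for induction in individual cells, while a phosphospecific antibody or activity assay addresses activation. For now, report more cells above the detection threshold, without claiming increased expression.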